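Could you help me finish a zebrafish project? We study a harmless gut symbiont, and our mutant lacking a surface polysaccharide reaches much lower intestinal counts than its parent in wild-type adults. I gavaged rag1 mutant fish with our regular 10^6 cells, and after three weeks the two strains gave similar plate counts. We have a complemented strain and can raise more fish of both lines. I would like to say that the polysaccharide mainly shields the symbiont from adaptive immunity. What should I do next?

Try lower doses in the rag1 fish before making that claim. You chose 10^6 for wild-type animals. In a more permissive host, it may allow a poor colonizer to catch up, and even a tenfold reduction can turn an apparent match into a large deficit. Evidence for this effect is limited and comes from mice, so your pilot must establish whether it applies to fish.

1. Give separate small groups of rag1 fish the parent or mutant at 10^6 and 10^5 cells. Add 10^4 if the parent still colonizes easily, and keep the sampling day fixed.

2. Select a dose where the parent establishes reliably, its counts sit well above your plating limit, and the mutant falls behind. If the strains never separate, state the range you covered.

3. Repeat in new fish, about ten per group, adding your complemented strain. Publish all doses, including the match at 10^6.

4. To measure how much immunity contributes, give both fish lines identical doses. Within each line, calculate mean log10 parent count minus mean log10 mutant count, then test the strain-by-host interaction at each dose. Gaps obtained at different doses cannot answer this question. An undetectable mutant gives only a minimum gap.

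5. Sample wild-type intestines in the first few days, before adaptive responses develop. A deficit that early points to another cause. Measure specific antibodies later if you have an assay. Their absence may indicate failure to establish, provided the parent normally elicits them.

If a gap appears in rag1 fish, the polysaccharide does something independent of adaptive immunity, though it could also provide the shielding you propose. Your explanation becomes credible if the strains remain equivalent near the lowest dose at which the parent colonizes, and the wild-type deficit emerges along with adaptive responses. For now, write that you detected no difference at 10^6.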